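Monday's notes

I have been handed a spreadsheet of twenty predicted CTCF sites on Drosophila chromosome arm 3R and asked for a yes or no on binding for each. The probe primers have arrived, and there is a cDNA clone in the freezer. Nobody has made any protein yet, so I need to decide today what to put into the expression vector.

Most people would reach for the eleven zinc fingers, expecting easy purification. But those alone can miss sites that intact CTCF binds, so each blank lane would leave me undecided. I will fuse the whole coding region to GST instead, since E. coli can produce it in working form. I will check for the roughly 120 kDa product and induce cooler if it degrades. I can write "no" only when a full-length titration shifts my known site and leaves the candidate unmoved, with GST alone and unrelated DNA showing nothing.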